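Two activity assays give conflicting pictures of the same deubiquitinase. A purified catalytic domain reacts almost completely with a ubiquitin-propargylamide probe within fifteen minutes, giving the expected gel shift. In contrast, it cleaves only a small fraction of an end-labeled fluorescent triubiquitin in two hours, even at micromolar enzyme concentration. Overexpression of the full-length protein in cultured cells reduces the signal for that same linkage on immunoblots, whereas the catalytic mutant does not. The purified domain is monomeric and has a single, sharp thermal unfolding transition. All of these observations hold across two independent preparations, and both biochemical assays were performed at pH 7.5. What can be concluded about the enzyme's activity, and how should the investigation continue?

The domain is folded, binds ubiquitin and has a reactive catalytic cysteine, but efficient turnover remains unproven. The probe needs only one irreversible reaction, so even a poor enzyme can label completely. The cell data support activity of the full-length protein, although the effect on that linkage could be indirect.

I'd check the substrate first. Compare labeled and unlabeled trimer at 2 µM with 0.1 and 1 µM enzyme and fresh DTT over two hours, using silver or SYPRO Ruby staining. Include a mixture of both substrates, and confirm that a known deubiquitinase cuts each.

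If only the labeled chain resists, the label or its attachment site interferes and should be moved or replaced. FlAsH, for example, impairs USP54, so if that is your dye, try TAMRA maleimide on a single C-terminal cysteine of the proximal ubiquitin and repeat the comparison. If the labeled chain also blocks cleavage of the unlabeled chain, suspect carried-over labeling reagent, particularly a maleimide or arsenical, and repurify it. Loss of probe labeling after exposure to the substrate's protein-free filtrate would confirm this.

If both chains resist when tested separately, the domain probably lacks a ubiquitin-binding region or activating partner, or prefers another substrate. Compare it with full-length protein on a diubiquitin linkage panel and longer chains, using ubiquitin-rhodamine to measure basic turnover. Should full-length protein be hard to purify, immunoprecipitate it alongside the catalytic mutant. Activity found only in cell-derived full-length protein, and not in recombinant, would suggest a partner or modification.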